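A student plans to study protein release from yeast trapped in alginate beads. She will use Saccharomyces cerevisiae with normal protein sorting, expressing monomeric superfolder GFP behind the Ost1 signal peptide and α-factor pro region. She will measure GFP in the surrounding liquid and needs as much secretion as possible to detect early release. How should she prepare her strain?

The telling detail is the pro region placed behind Ost1, with this particular cargo and host.

**1. Will that arrangement give her more signal than a simpler one?**

No. It secretes less than GFP joined directly to Ost1. Behind the α-factor signal peptide, the pro region helps mainly by getting this GFP into the endoplasmic reticulum. With Ost1, the protein enters regardless, and the version with the pro region loses proportionally more to the vacuole.

**2. What should she do if the vacuoles still light up?**

She should use vps10-104, which removes domain 1 of the receptor that sends GFP there. She can expect two to three times as much secretion from the direct fusion. Carboxypeptidase Y sorting stays largely intact, whereas deleting the whole receptor disrupts it.

**3. How should she confirm the design?**

Laboratories do not all find the same order, so she should grow a few copy-matched clones each with Ost1 alone, her original leader and the complete α-factor leader, then immunoblot cells and liquid for amount and size. Unless another leader releases more correctly sized GFP, she should cast her beads with the direct Ost1 strain.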